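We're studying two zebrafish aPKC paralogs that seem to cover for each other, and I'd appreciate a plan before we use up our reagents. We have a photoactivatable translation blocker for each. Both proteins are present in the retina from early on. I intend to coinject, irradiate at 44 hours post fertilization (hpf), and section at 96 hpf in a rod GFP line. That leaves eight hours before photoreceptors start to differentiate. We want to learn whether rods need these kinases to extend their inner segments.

Eight hours is unlikely to be enough. Your reagents stop production, while kinase made beforehand goes on working until it is degraded. Allow about 22 hours before the 52 hpf onset, and center the experiment on 30 hpf. Residual kinase will probably see the retina through much of its early organization.

Begin by annealing each morpholino about 1:1 with its caging strand. Check that exposure at 5 hpf matches conventional knockdown, which may take up to about 20 minutes of light.

Then split a clutch among 24, 30, 36 and 42 hpf exposures, plus an injected group kept dark until sectioning. Go forward with the latest exposure that clearly shortens inner segments while preserving lamination. The lead is only a rough guide from a few genes, so confirm protein loss by staining at 52 hpf.

Include single knockdowns and count rods, because removing both paralogs may leave almost no photoreceptors to measure. If that happens, or you need a strictly late intervention, add an aPKC inhibitor at about 50 hpf. It does not have to wait for turnover.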